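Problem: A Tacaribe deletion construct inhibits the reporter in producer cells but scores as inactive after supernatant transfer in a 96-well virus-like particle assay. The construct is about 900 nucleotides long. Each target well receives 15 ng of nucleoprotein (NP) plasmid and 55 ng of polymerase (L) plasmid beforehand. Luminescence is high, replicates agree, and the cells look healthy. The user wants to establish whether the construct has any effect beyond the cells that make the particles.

The most important change is to omit NP and L from the primary targets. Their overexpression boosts luminescence but can hide most of the inhibition, even when less minigenome is packaged. The likely reason is that the genomes no longer compete for scarce machinery.

1. Titrate minigenome, NP, and L in producers. Aim for a strong signal that clearly drops when both NP and L are halved.
2. Use a minigenome near natural segment length, such as a 2.6 kb one encoding nanoluciferase, glycoprotein, and matrix protein. A much shorter reporter can miss inhibition by a construct of this size.
3. Harvest at 72 hours from producers with the construct, without it, and without L. Divide each supernatant between untransfected targets and targets given helpers. Read after another 72 hours.
4. Confirm that the untransfected control stands clearly above the no-L background and weakens as supernatant is diluted.
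5. Calculate signal with the construct divided by signal without it, separately for each target condition. A value below one in untransfected cells shows carryover. If the value with helpers is near one, they are masking it.
6. If untransfected cells give too little signal, scale helpers by growth area and titrate them. The present doses supply roughly six to seven times as much per area as 25 ng of NP plasmid and 100 ng of L plasmid in a 12-well plate. Repeat the dilution test before trusting any negative result.
7. Quantify minigenome and deletion RNA in released particles. Lower target signal may reflect reduced delivery, ongoing competition, or both. Separating them takes an additional transfer with matched minigenome input.

Support for masking is limited to one virus system under narrow conditions. Competition is unproven, and lower helper doses might also mask inhibition. Other viruses or immune-stimulating defective genomes may behave differently, so compare both target conditions when adapting the assay.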